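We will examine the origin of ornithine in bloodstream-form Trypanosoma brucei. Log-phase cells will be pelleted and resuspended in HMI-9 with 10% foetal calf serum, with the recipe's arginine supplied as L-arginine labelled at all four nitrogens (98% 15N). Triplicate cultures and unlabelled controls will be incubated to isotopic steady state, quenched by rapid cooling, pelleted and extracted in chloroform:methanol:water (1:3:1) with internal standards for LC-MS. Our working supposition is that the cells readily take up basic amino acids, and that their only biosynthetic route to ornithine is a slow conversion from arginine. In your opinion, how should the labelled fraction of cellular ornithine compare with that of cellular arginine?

Let's draw the arrows into each pool. Arginine comes from the medium, where the recipe supplies roughly 400 µM of labelled material. Serum adds perhaps 10 to 20 µM unlabelled, so we expect cellular arginine to be roughly 90% or more labelled. Converting it to ornithine retains two nitrogens, so we look for M+2 ornithine from M+4 arginine.

If that were the only arrow into ornithine, the two labelled fractions would match at steady state, however slow the conversion. But serum also contains ornithine, and at 10% it plausibly supplies somewhere around 10 µM, all unlabelled. Our cells readily import basic amino acids, so that gives us a second arrow.

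Could that supply run out? A million cells per millilitre occupy well under a ten-thousandth of the culture volume, so even micromolar external ornithine is a large reservoir compared with their internal pool. Arginine may compete for transport, but uptake only has to outpace a slow conversion. Waiting longer won't remove the dilution, because steady-state labelling reflects the ratio of the two fluxes.

We should also allow for serum arginase making labelled ornithine outside the cells, which would raise labelling without any parasite synthesis.

So we expect ornithine to be much less labelled than arginine, probably mostly unlabelled, and that would not imply another biosynthetic route. To confirm it, we should measure ornithine and its labelling in fresh medium and cell-free incubated medium, then repeat with dialysed serum, where the labelled fraction should rise, and trace uptake with labelled ornithine.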